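Can equal treatment manufacture a difference? I've been reading that simulations which scale all charges by one customary factor can get magnesium binding about right while understating calcium's, probably because calcium retains more charge when bound. A false preference appears. Any common setting could shortchange the candidate it fits worse.

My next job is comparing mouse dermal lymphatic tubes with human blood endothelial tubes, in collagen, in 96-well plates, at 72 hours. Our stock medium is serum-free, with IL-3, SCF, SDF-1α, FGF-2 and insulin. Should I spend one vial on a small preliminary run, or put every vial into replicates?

Again I have unlike candidates under one recipe, with the worse fit liable to lose. The medium is my scaling factor, and the lymphatic cells may be my calcium. Replicates would only make a false deficit look convincing.

Human dermal lymphatic cells given this blood vessel recipe mostly form cords that seem to collapse. Their remedy goes beyond retuning one number: four added drugs yield branched, open tubes in 48–72 hours. For mouse cells that's only a lead, so the preliminary run wins. I'll compare factors alone against factors plus forskolin, SB239063 and tubacin (10 µM each) and IBMX (100 µM), starting at the first feed, renewing at 48 hours, and checking lumens by confocal at 72.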